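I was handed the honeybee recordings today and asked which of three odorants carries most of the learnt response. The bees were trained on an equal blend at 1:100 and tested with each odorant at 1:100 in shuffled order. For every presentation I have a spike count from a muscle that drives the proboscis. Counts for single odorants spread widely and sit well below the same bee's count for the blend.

Do I need more bench work first? Training concentrations mislead when the score is yes or no and even a poorly learnt odorant is strong enough to earn a yes. In that case I would ask for tests at 1:1000. Here, though, I have graded counts, and the blend shows that they have plenty of room to rise. Nothing is squeezing the odorants against an upper limit. I will use the existing recordings, compare the three within bees using a Friedman test, and report the differences with confidence intervals.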